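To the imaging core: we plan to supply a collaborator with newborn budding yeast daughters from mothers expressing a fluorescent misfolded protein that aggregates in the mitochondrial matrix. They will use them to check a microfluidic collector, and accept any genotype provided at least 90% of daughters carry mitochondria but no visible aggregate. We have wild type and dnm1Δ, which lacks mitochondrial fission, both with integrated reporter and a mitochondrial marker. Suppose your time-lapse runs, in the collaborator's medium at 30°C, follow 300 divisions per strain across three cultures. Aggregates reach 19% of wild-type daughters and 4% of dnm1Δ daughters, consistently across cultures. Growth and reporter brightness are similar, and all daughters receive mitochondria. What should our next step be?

Your collaborator needs at least 90% of daughters to have mitochondria and no visible aggregate. Since all daughters receive mitochondria, wild type delivers 81% and dnm1Δ delivers 96%. The mutant figure rests on about 12 affected daughters in 300, which puts the plausible failure rate between roughly 2% and 7%. Even the upper end is within the allowance, and agreement across three cultures makes a lucky batch unlikely.

You might have expected losing fission to make things worse, because a connected network could give aggregates a route into the bud. But a large aggregate should move slowly through a narrow, crowded tubule relative to a budding period of about an hour, while fission could release it in a small transportable fragment. That is only a possible explanation, and supplying the cells does not depend on it being right.

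The low count could mislead if the mutant made less reporter, divided much more slowly or failed to pass on mitochondria. Your brightness, growth and marker observations argue against each. Its denser network might obscure small aggregates, but you would need to have missed about 18 more affected daughters, more than you detected, to reach the limit. The specification also concerns visible aggregates, so diffuse misfolded protein does not count against it.

Aggregates could form later in initially clean daughters, but the request is for newborns, and you measured them in the intended medium. Altered mitochondrial shape would matter for a study of normal inheritance or ageing. Here the cells are testing a collector, and any genotype is acceptable, so further mechanistic work would not change the choice.

I would go ahead and supply dnm1Δ daughters, grown at 30°C in that medium and collected at the same newborn stage you scored. Send the counts and your scoring criterion with them, so that the collaborator judges visibility the same way. I am quite confident they will meet the requirement, and I see no need for another experiment first.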